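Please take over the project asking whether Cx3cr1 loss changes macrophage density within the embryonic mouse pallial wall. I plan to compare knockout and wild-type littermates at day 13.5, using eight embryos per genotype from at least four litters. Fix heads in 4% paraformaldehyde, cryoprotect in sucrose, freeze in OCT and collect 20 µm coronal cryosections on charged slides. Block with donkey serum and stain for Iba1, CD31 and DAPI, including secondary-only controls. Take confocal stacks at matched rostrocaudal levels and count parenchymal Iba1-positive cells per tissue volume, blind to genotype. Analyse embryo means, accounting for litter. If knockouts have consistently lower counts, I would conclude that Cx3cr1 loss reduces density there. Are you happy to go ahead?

The main thing to establish is whether the method counts the same population equally well in both genotypes. Many Cx3cr1 knockouts carry a GFP insertion, and counting by that reporter would make a comparison with wild type impossible. You are using Iba1, which avoids this and labels pallial macrophages well at day 13.5. Cx3cr1 loss could alter cell shape or staining intensity, but counting nucleated cell bodies in confocal stacks should be fairly insensitive to modest changes in either.

I also considered losses during sectioning. Macrophages lying free in the ventricle or loosely attached to its surface can wash off cryosections, which would matter if you were counting them. Your target cells are embedded within the fixed wall and should be retained. Meningeal and vessel-associated cells could inflate the count, but DAPI outlines the tissue boundaries and CD31 identifies vessels. Iba1 does not distinguish microglia from other macrophages, which is acceptable because your question concerns macrophages as a whole.

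Colonisation is changing quickly at this age, and the cells are sparse and unevenly distributed. Littermate comparisons, matched rostrocaudal levels and embryo means analysed with litter taken into account address those problems sensibly. Expressing counts per volume allows for differences in wall thickness. Cells cut at the section faces can inflate absolute density somewhat, but this should affect both groups similarly unless nuclear size differs markedly. Lower density could arise from altered entry, proliferation, survival or position, and your conclusion rightly does not choose among them.

Yes, I am happy to go ahead as planned. I am fairly confident that these risks are either covered or too small to warrant a change. Consistently lower counts would support the conclusion that Cx3cr1 loss reduces parenchymal macrophage density in the pallial wall at day 13.5.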